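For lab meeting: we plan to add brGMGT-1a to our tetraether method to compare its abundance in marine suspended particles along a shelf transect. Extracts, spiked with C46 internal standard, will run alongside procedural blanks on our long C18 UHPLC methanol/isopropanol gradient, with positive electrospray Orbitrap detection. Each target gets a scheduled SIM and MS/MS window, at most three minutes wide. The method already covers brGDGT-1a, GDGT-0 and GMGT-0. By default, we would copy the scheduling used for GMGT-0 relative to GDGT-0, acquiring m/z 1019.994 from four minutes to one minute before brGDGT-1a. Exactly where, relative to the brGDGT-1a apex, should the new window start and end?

We can start with the mass. Protonated brGDGT-1a is at m/z 1022.010, and bridging its chains removes two hydrogens, so 1019.994 is right. However, brGDGT-1b, with one cyclopentane ring, has the same formula. The Orbitrap cannot separate them by mass, so finding a peak in our window would not show that we had placed it correctly.

Copying the schedule assumes that the bridge shifts retention equally in both pairs. But GMGT-0 has two long, heavily methylated isoprenoid chains, whereas brGMGT-1a has shorter, sparsely methylated ones, and the link need not sit in an equivalent position. Retention on C18 depends on shape and contact with the stationary phase, so the shift could differ in size or even direction. The pairs also elute at different points in the gradient, and brGMGT-1a can occur as several isomers. Earlier elution is plausible, but that is a guess from a single pair of different structure.

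If we guess wrong, scheduled acquisition leaves us nothing to recover. The C46 standard would look normal and the blanks clean, while we recorded a false absence or integrated only some isomers along the transect. Our three-minute limit leaves little room to hedge.

Locating the compound first is cheap. We can inject a concentrated pooled extract on the same gradient, monitoring 1019.994 with MS/MS throughout the run, alongside brGDGT-1a. Fragmentation should distinguish the candidates, because brGDGT-1b can lose a single alkyl chain, whereas the bridged chains stay joined. If the pool shows nothing, we will need an extract known to contain brGMGTs.

We therefore cannot give exact limits yet, and the default of four minutes to one minute before brGDGT-1a carries a real risk of missing the target. We should make that unscheduled run, then start 1.5 minutes before and end 1.5 minutes after the measured offset, treating isomers as separate targets if they do not fit.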